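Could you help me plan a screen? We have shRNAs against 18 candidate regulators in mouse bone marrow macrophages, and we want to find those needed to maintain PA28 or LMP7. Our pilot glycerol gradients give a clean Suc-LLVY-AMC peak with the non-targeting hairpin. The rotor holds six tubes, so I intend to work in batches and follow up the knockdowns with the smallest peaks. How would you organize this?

Blot every knockdown for both PA28 and LMP7, because choosing by peak size could discard your real hits. Gradient activity can stay nearly normal without PA28α/β, possibly because 19S-capped particles supply most of it, although that explanation is untested. Missing LMP7 is replaced by standard β5, which also cleaves your substrate. Labs disagree on whether this lowers, preserves or raises activity, and the reason is unknown.

1. Begin by taking replicate wild-type, PA28-deficient and LMP7-deficient macrophages through steps 2 to 5. The PA28 evidence is thin, so check how each loss behaves in your hands. Set thresholds from the separation and scatter of these controls, remembering that partial knockdown may behave differently.
2. Freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Save some unfractionated lysate.
3. Load equal protein on 20–40% glycerol gradients containing ATP and magnesium, and spin at 280,000 g for 20 hours. Include the non-targeting control in each screening run.
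4. Incubate fractions with about 100 μM Suc-LLVY-AMC for 30 minutes at 37°C. Find the control peak, expected near 31–33% glycerol, and divide each sample's summed peak activity by the control sum.
5. Probe all saved lysates for PA28β and LMP7. PA28β is a reasonable marker, but it can miss selective PA28α loss or failed docking.
6. Call hits from the bands. Weak PA28 with a nearly normal peak indicates PA28 depletion, and weak LMP7 counts whatever the peak does. If PA28 and the peak both fall clearly, suspect an additional defect.
7. Blot shortlisted hits for core α-subunits, since fewer cores, as well as inhibition, can reduce cleavage. To examine assembly, probe native gels for α4, Rpt6 and PA28β.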